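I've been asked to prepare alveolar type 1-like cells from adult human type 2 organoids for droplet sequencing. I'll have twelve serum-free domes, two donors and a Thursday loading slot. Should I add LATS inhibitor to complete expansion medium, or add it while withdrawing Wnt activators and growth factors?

The second option piles on pressure as insurance, and beyond an optimum that can cost usable product. DNA origami annealed for days gains mostly aggregates, probably because finished structures stick together.

My product is living single cells. Withdrawal plus inhibitor gives strong markers but, for unknown reasons, can leave compact, vacuolated organoids that resist digestion. I could end up sequencing a few injured survivors.

AGER induction doesn't require withdrawal, so I'll keep the medium complete. After ten days' expansion I'll try 10 µM TRULI for seven days, feeding every two to three. I'll allow up to thirty minutes in TrypLE at 37°C, pipetting and looking every four, and stop when most cells are single. I should expect type 2 cells alongside largely transitional AGER-positive ones, and annotate accordingly.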